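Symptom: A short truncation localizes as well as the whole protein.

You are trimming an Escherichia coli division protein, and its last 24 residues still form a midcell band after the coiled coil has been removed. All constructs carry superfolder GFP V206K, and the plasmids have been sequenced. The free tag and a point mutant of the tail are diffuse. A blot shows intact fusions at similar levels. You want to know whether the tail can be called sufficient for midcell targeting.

Diagnosis: Nothing here needs fixing, and the tail can be reported as sufficient.

A result like this deserves suspicion when the tag can associate with itself. In bacteria, mCherry appears to do so weakly, and it could stand in for a deleted coiled coil by pairing fragments that bind poorly alone. Diffuse free-tag and mutant controls would not expose that. The remedy would be to move the fragment onto a strictly monomeric tag, but your constructs already use one. Lysine at position 206 disrupts the GFP dimer interface, and sequencing has confirmed it.

Action: Quantify the strains you have. Score about 100 cells in each of three cultures, dividing cells with a midcell band by all fluorescent cells. Sample at the same growth stage, because the proportion of dividing cells affects the score. Present the tail beside the full-length protein and both controls.

State that the tail reaches midcell without the coiled coil or an added dimerizer. Avoid saying that it binds as a monomer, since the tail itself might self-associate.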